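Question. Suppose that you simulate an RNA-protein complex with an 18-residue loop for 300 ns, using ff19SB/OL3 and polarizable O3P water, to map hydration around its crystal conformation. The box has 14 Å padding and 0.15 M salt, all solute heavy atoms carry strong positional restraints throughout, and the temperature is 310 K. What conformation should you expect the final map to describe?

Model answer. Contact with a periodic image is the obvious concern, but the padding leaves about 28 Å between copies.

More interesting is the use of a solvent other than the protein model's usual partner. Such a substitution may favour contacts with water over internal ones, letting weakly anchored segments peel away. This is probably why O3P can disorganize proteins in these complexes, starting at long loops and termini.

Peeling requires freedom to move, however, and here every heavy atom is tethered for the entire run. The loop can only vibrate about its starting position. Expect the map to describe O3P water around the crystal conformation, and run the calculation as planned.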